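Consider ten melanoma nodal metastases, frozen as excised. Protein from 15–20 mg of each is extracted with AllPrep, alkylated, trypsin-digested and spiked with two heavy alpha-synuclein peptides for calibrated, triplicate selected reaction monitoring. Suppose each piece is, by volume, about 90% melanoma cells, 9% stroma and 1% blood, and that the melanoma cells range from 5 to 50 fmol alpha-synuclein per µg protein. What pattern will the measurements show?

Suppose we got clean calibration curves and tight triplicates, yet the wrong answer about the melanoma cells. Where could that happen? The heavy peptides cannot tell us which cells supplied the protein, and red cells are rich in alpha-synuclein, so we should size up the blood first.

Whole blood contains roughly 20 to 30 µg of alpha-synuclein per mL, or about 2 pmol per µL. One µL of our tissue holds 0.01 µL of blood, contributing about 20 fmol. Against roughly 100 µg of total tissue protein, that is around 0.2 fmol per µg. This is about 4% of the lowest tumour signal and under 1% of the highest. We would need something like twenty times more blood to rival even the lowest tumour. A very haemorrhagic piece could approach that, but these pieces cannot. The stroma mainly dilutes the signal, by about a tenth.

The other blind spot comes before the spike. AllPrep recovers protein by precipitation, and the heavy peptides see neither losses in precipitation and redissolving nor incomplete digestion. A small, soluble protein could be under-recovered relative to total protein, and its lysine-rich repeats can give missed cleavages. That could lower the absolute values, but to scramble the pattern recovery would have to vary severalfold between similar pieces processed identically, which is unlikely. Agreement between the two peptides would help check digestion, although it would not reveal a shared extraction loss.

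We therefore expect alpha-synuclein to be measurable in all ten metastases, with a roughly tenfold spread that follows the melanoma cells' own content. With good recovery, values should run from about 4.5 to 45 fmol per µg, plus a few tenths from blood. Close neighbours might swap rank, but the high and low tumours will be real differences in melanoma expression.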